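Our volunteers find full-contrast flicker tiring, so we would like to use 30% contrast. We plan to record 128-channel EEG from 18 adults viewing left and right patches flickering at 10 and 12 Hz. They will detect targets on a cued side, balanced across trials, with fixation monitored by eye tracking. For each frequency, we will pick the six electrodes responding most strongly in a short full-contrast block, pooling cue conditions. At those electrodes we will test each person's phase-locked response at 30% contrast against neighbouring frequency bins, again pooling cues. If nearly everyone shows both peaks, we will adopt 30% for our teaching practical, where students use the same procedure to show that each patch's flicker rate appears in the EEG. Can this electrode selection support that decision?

I need the selection to avoid manufacturing peaks, to find electrodes that still respond at 30%, and to represent what the students will do.

Picking the best six of 128 electrodes would inflate the response if I tested the same data. Here I select on the full-contrast block and test on separate 30% data, so lucky noise does not carry over. Pooling balanced cues also avoids favouring one attention condition.

The less certain assumption is that the best electrodes stay the best when contrast drops. The mix of cortical sources could shift, and a short block could rank electrodes noisily. But the patches occupy the same retinal positions, so I expect broadly similar scalp patterns. More decisively, a poor choice would lose peaks, so it cannot explain away a successful result.

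Could alpha pass for a response at 10 or 12 Hz? It might influence which electrodes get picked, but spontaneous alpha has no consistent phase relative to the flicker and shrinks with phase-locked averaging. It also spreads into neighbouring bins, so it is a poor explanation for two narrow peaks at precisely the driven rates in nearly everyone. Neither rate is a harmonic of the other, and eye tracking covers people looking directly at a patch.

Pooling could let attended trials carry most of each peak. That would matter for a claim about unattended responses, but I only need each rate to appear. The students will use the same procedure, including selection and pooling, so the pilot directly rehearses their task. Eighteen people cannot guarantee success for every student, but success in nearly all is adequate for a practical.

The selection can support this decision. I will run it as planned and adopt 30% if nearly everyone shows both peaks.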